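Molecules that need the same binding site get in each other's way, even when one was added to help. A second substrate placed outside cells is expected to hasten export of a drug through the transporter OCT1. It can slow export instead, possibly by entering the cell and occupying the transporter's inner face. Any helpful additive should thus be considered as a potential competitor.

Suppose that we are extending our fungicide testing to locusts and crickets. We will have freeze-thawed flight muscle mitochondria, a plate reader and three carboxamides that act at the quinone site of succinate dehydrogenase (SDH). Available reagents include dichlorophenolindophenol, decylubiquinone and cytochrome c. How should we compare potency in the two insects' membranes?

The customary dye assay contains just such an additive. Decylubiquinone is there to carry electrons, but it uses the carboxamides' pocket, as the second substrate may use the drug's. Suspect overestimated IC50s and a distorted species comparison, though the extent in these insects needs checking. The transporter experiment requires both compounds, whereas we can omit ours and measure succinate:cytochrome c reductase on native quinone.

1. Prepare 20 mM phosphate at pH 7.6 with 0.1 mM EDTA, 0.5 mM cyanide and 3 µM rotenone.
2. Load equal uninhibited SDH activities. Preincubate with 10 mM succinate, then inhibitor, keeping DMSO constant.
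3. Add 50 µM oxidized cytochrome c and read at 550 nm, subtracting the malonate-resistant rate.
4. Add 80 µM decylubiquinone to spare vehicle and partly inhibited wells. Competition should lower percent inhibition.
5. Repeat every titration with 20 mM glycerol-3-phosphate in place of succinate to test complex III's contribution. Assign inhibition to SDH only where this IC50 is much higher.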